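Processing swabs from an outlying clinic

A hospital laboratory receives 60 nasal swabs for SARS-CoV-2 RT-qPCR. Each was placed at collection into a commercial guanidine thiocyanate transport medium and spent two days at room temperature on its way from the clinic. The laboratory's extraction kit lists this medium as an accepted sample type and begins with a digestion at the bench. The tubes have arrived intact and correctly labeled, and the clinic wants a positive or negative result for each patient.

Purify the RNA with the established kit, adding proteinase K at the bench as its instructions direct. Purification matters most here because guanidine strongly inhibits reverse transcription and PCR.

Two unrefrigerated days would deserve more thought if the swabs had traveled in water or Hanks-based medium. Nasal RNases remain active in those liquids, and the virus may still be infectious when the cap comes off. In that setting, it is useful to supply tubes already holding 0.4 mg/mL proteinase K in water, so that digestion starts at collection and the tubes can be heated unopened. These swabs, however, went directly into a denaturant that suppresses RNases on contact. Their RNA has been protected throughout the journey, and the collection procedure needs no change.

The work therefore follows the routine sequence.

1. Log the specimens, and confirm that their transit time and temperature fall within the manufacturer's limits.
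2. Open them under the laboratory's normal precautions for respiratory specimens. Keep bleach away from the medium and its waste, because the combination releases toxic gas.
3. Mix each specimen, transfer the specified volume and add the internal control. Include a negative extraction control in the batch.
4. Carry out the kit's digestion, binding and washing steps. Remove residual wash liquid thoroughly before eluting, since both salt and ethanol can interfere with amplification.
5. Run the validated RT-qPCR with positive and no-template controls.
6. Confirm that the batch controls behaved as expected, then apply the assay's usual cutoffs. A specimen with no viral signal and a failed internal control is invalid and should be extracted again or recollected.

Specimens with acceptable controls can be reported in the ordinary way. The two days in transit call for no adjustment to Cq and no special qualification of negative results.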